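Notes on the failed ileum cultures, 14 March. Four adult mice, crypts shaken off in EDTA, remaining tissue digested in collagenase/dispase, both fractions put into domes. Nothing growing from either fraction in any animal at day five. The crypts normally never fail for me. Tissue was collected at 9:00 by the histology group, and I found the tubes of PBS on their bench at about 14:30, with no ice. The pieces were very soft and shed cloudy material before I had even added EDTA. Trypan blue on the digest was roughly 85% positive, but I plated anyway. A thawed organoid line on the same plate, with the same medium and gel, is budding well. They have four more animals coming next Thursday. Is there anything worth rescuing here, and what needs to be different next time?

There is probably nothing worth rescuing. The tissue almost certainly autolysed during five and a half hours at room temperature, which fits the softness, the cloudy shedding and the 85% dead cells. The thawed line budding on the same plate clears the medium and gel.

Scan the domes once more for small, bright, sealed cysts. If there are any, move them to fresh gel with 10 µM Y-27632 and Wnt-conditioned medium or 3 µM CHIR99021, though such heavily selected survivors would be poor experimental material. Otherwise discard those wells by day seven.

For Thursday, agree the cull time with histology and be there with labelled tubes on ice. Ask for the ileum to come out first, within about five minutes of death and before any fixative is used. Flush it straight away with cold PBS, open it, rinse off the contents and put it in 15 to 20 mL of ice-cold DMEM/F12 with HEPES and antibiotics. With Matrigel thawed overnight and the plate already warming, you can aim to start EDTA within an hour. Also confirm that they aren't perfusing with fixative, as you would then need the ileum removed beforehand or separate animals.

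If you can't attend, leave the ice box and tubes with a named person, who can flush the gut, write the time on the tube and ring you. Clean tissue kept cold usually gives crypts after several hours, and often overnight, so chilling matters more than a quick handover.

Before plating, look for firm tissue, intact crypts and digest viability of roughly 70% or better. If the digest is for fetal-like spheroids, let it attach to set Matrigel in liquid medium for an hour at 37°C, then remove the liquid and cover with gel, as even healthy digests often fail in domes. Add Y-27632 for the first two days and include the thawed line again. Crypts should seal into spheres by the next morning, so if they look poor on the day, refrigerate some spare tissue in medium for a second attempt.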